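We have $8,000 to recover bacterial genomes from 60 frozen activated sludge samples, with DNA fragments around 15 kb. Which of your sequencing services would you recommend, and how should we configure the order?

I don't sell sequencing services, but I'd ask a core facility or commercial provider for Nanopore PromethION sequencing. Your 15 kb DNA suits it, and long reads give much more contiguous genomes from sludge.

The budget won't cover all 60 deeply. I'd spend about $4,500 on three or four R10.4.1 flow cells, running six to eight representative samples at two per cell and aiming for 30 to 50 Gb each. Request native barcoding with ligation prep, no shearing, super-accuracy basecalling and the raw POD5 files. Supply about 1 to 2 µg of clean DNA per sample.

Put roughly $3,000 toward Illumina 2 × 150 bp sequencing for differential coverage. I'd start with about 20 contrasting samples at 6 to 9 Gb each, keeping their profiles separate, since near-zero coverage can mislead coverage-based binners. That penalty varies and may be small with long contigs and newer binners, so simulate both designs before ordering. Choose all 60 at 2 to 3 Gb each if you need abundances throughout or transient organisms.

Keep the rest for repeats. These are planning figures, so get quotes including library prep, and sequence fewer samples if needed. Assemble with metaFlye, bin with SemiBin2 and assess with CheckM2.

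PacBio HiFi is better if accuracy matters most and you can accept less depth. If the samples come from many unrelated plants, deeper Illumina alone covers them more evenly, but gives fragmented genomes.

Run one flow cell first, because humic carryover from sludge can sharply reduce yield. Clean up any DNA with an A260/230 much below 2.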